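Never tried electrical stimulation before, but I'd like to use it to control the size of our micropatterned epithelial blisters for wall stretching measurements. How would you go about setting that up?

I'd put the patterned coverslip in a shallow channel and pass constant direct current through salt bridges. Fields can change epithelial fluid transport, but the size and even the direction of the volume response depend on the cells and whether they migrate, so first find out whether yours swell or drain.

Cut a channel about 10 mm wide and 20 mm long from 0.5 mm silicone and clamp it under an acrylic lid. Connect each end through a bridge of 2% agarose in PBS to a separate saline reservoir containing a large Ag/AgCl electrode, which keeps electrode products away from the cells. In ordinary medium, about 0.75 mA gives 1 V/cm in this channel. A source meter delivering 6 mA at up to about 50 V should suffice with short, wide bridges. Switch it off before touching anything wet.

Perfuse slowly at 37°C with medium containing 20 mM HEPES, and run the chamber without cells first to check pH, temperature and leaks. Then record an hour of baseline and try 0.5, 1, 2, 4 and 7.5 V/cm for 30 to 60 minutes each, with recovery periods and a sham chamber. If the response is reproducible, adjust the current against live size measurements to hold a target. Expect changes over minutes to hours, and back off if blisters suddenly empty, which usually means ruptured junctions.

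Watch the surrounding cells too. Their migration along the field can drain blisters that would otherwise swell, probably by opening the rim. If yours move and drain, try stalling them with the PI3K inhibitor LY294002, added an hour beforehand and kept in the perfusate. Titrate around 25 µM for MDCK, since too much reverses migration and other lines may differ. Include drug-treated shams, as it could alter pumping or wall mechanics.

Take confocal stacks with a membrane label every few minutes. For a spherical cap of height h and base radius a, the average areal strain relative to the flat footprint is (h/a)². Fields can make blisters lean, so check both side views and segment the full surface if they do.

If you mainly need a prescribed stretch, hydraulic inflation is better. Growing the cells over a porous membrane with a pressure-controlled channel underneath gives faster control and a known pressure, from which you can calculate wall tension. It also avoids the field's own effects on the cytoskeleton, which could alter the mechanics you're measuring.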